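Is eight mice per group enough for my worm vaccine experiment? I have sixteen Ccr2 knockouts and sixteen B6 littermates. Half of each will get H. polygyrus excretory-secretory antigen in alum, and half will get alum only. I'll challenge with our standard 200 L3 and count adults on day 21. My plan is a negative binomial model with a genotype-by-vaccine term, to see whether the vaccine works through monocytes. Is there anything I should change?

Best answer: Your bigger risk is having no alum-only knockouts left on day 21. They can die with intestinal bleeding when larvae exit the gut wall on days 7–9, even while vaccinated knockouts stay well and clear the infection. Without them, your interaction cannot be estimated.

This isn't widely documented, so try a few unvaccinated knockouts from your colony first. Agree stopping criteria with your vet, watch for weight loss, pallor, hunching and bloody faeces on days 6–10, and necropsy any losses. If it happens, harvest that group with matched comparators on day 5 or 6. You'll learn about establishment and recruitment, though not expulsion.

Prespecify vaccinated knockouts versus vaccinated littermates as your main result, with a confidence interval on the difference. Alum-only littermates validate the challenge and supply a clearly labelled denominator: protection = 1 − (vaccinated mean / control mean). Plot survival alongside, and never enter dead mice as zero worms.

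If both vaccinated groups are nearly worm-free, gut wall included, clearance doesn't need CCR2. Other macrophages remain candidates.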